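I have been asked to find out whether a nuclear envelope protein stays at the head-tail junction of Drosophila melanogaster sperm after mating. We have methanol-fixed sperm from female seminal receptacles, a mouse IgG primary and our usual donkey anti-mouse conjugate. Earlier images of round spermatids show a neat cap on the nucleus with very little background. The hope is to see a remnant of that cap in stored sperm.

Stored sperm are mature, and the junction is where the centriole sits. Most goat and donkey IgG conjugates label that region of mature fly sperm on their own, so I could get the expected remnant even if our protein is gone. The clean spermatids cannot reassure me, because early stages can lack this binding. Another donkey or goat secondary would probably behave the same way.

I will therefore order an anti-mouse alpaca VHH nanobody, or an anti-mouse chicken IgY. It goes on blocked slides overnight at 4 °C, followed by three five-minute washes in PBS with 0.1% Triton X-100, three in PBS, a DNA stain and mounting.

Few such conjugates have been checked, so I will first apply mine alone to stored sperm, with the same incubation and exposure, and find a dilution that leaves the nuclear base dark. Our primary is also mammalian IgG, which calls for a slide with matched nonimmune mouse IgG. If a spot appears only with the real primary, I will confirm it with a fluorescently tagged version of the protein.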